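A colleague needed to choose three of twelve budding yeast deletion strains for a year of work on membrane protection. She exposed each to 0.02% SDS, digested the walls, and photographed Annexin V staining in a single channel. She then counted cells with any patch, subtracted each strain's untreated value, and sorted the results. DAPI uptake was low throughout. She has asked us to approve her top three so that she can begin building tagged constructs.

The ranking cannot yet support that choice. Uninjured mothers can stain at bud scars, and subtraction misses new wounds in those already positive cells. Repeat with Calcofluor white, discarding patches on chitin rings but keeping those on chitin spots, which mark wounds. Rank by the percentage of cells with a patch outside scars, compared with each strain's mock. Scar staining is thinly documented, so verify it in those mocks. Because quick resealing probably hides most wounds from DAPI, repeat uptake with and without 20 mM EGTA, including EGTA alone.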